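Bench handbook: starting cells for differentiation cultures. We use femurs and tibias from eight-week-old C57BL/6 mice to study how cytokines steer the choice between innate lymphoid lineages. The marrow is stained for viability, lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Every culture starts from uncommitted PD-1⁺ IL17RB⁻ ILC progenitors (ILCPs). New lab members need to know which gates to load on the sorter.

The usual sort passes through an α4β7⁺ gate, whose weakness is that it loses most late ILC2-committed precursors. α4β7 falls as IL17RB appears, so those cells must be collected as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, at any α4β7 level. Our cultures, however, start from ILCPs. These have not gained IL17RB and are still α4β7-high, so use the conventional gate.

1. Select live, single, lineage-negative cells to remove dead cells, doublets and mature blood cells.
2. Take CD127⁺ CD135⁻ events, which excludes the CD135⁺ common lymphoid progenitors.
3. Gate on α4β7⁺ cells, because this enriches the stage we want.
4. Keep ST2⁻ IL18Rα⁺ cells, so that existing ILC2s do not seed the wells.
5. Collect PD-1⁺ IL17RB⁻ cells. Those carrying both markers are early committed precursors and would bias the cultures toward ILC2s.
6. Rerun a little of the sorted sample to check purity, judging it against boundaries set with fluorescence-minus-one controls.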